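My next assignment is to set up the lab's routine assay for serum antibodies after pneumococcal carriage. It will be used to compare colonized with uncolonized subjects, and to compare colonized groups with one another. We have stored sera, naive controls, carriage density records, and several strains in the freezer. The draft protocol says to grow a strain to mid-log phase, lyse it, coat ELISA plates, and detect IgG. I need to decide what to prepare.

My biggest decision is how to grow the coating cells. Carriage exposes the host to biofilms, whose proteins differ substantially from those of broth cultures. With broth lysate alone, I could underestimate responses and make different groups look alike. I'll build two coatings into the protocol.

That only helps if the strain forms good biofilms. I'll stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve the dye in acidified ethanol, and choose a strain that reads high at 595 nm. From it I'll harvest a washed 24-hour adherent layer and a broth culture at an optical density of 0.3–0.5. Both get the same lysis, a BCA assay, and a gel check before coating at 2 µg/mL in PBS overnight at 4°C.

I'll read each serum on both at an unsaturated dilution, confirm that naive sera stay low, and check group differences against carriage density. The evidence is narrow, and weaker for IgA than IgG, so I'll measure our own gap as biofilm signal divided by broth signal after background subtraction. We won't accept a null until both readouts are in.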